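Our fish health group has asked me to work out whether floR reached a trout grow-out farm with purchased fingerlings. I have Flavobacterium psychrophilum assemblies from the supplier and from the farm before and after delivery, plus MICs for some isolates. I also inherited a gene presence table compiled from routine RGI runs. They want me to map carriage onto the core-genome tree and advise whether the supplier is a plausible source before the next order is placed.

A blank in a default RGI table means only that no hit passed the cutoff. That bitscore cutoff can be tight enough to relegate a complete floR at 99% identity to the unreported Loose class. If the supplier's isolates share such a variant, I could wrongly clear the supplier. If the farm's older isolates have it, I could mistake a resident gene for a new arrival. I need to rebuild the table before touching the tree.

First, I'll process all three sets with `rgi main --include_loose`, using one database release. Nudging won't do, since `--include_nudge` promotes hits from 95% identity upward without considering length.

Next, I'll require protein homolog hits of any class to reach 80% identity, measure 80–120% of reference length, and align across most of the reference. Those numbers aren't validated, so I'll order the hits by identity and see whether a gap supports them. I'll read intermediate alignments myself, and any where `Best_Hit_Bitscore` sits just beneath `Pass_Bitscore`.

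Then every genome goes through ResFinder, with imperfect matches kept. An intact gene backed by both tools counts as present, and disagreements get a direct alignment. I'll also look for adjacent mobility genes and unusual GC content, which would support acquisition without identifying the donor.

After that, I'll compare calls with the available MICs, remembering that floR and resistance don't always coincide. Unexplained resistance sends me to the annotations and accessory genes, with candidates listed apart. Point mutations would be a separate job.

There is little evidence on how often RGI misses genes this way, and releases differ, so I'll include a known variant carrier if we have one. Negatives will read "not detected," with versions and thresholds. Only then will I map carriage and ask whether the farm's later carriers group with the supplier's.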